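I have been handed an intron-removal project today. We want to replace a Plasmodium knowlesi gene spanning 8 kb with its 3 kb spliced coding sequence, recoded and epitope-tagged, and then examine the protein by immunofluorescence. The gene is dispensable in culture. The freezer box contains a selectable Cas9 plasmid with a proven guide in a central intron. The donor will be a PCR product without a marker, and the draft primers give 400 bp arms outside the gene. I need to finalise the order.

Since the recoded sequence should offer little homology, my real arms start about 4 kb from the break. Geometrically, I am making a large deletion.

My instinct is to add a guide, but longer arms should come first. Without canonical end joining, cut parasites mostly take the donor or perish, which probably explains why distance costs so little when arms are long. Near 5 kb, I can hope for about half edited with 800 bp, and severalfold fewer with the drafted 400 bp.

I will therefore order primers for 800 bp arms and fuse them one after the other by nested PCR. That makes 4.6 kb, within the roughly 6 kb ceiling.

I will allow up to three weeks for regrowth. My estimate has a slim basis and this is a different design, so I will count tag-positive parasites to obtain the actual fraction, p. Then I need at least ln(0.05)/ln(1 − p) clones, probably ten with spares, each checked for both junctions and loss of the introns.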